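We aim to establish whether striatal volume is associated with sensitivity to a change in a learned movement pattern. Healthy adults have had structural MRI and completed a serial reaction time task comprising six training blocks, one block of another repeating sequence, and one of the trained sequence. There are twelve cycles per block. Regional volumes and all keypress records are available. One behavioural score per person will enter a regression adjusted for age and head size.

Use initial transfer cost in the regression, and model adaptation and recovery separately. Participants start adapting within two or three cycles and readjust over a similar span. A whole-block contrast therefore probably understates disruption from both sides, and its association with volume could reflect how quickly people adjust.

Prespecify an early window two cycles long, beginning after any unpredictable opening trials. Plot median correct reaction times by cycle across the last three blocks.

Define initial cost as the early transfer median minus the median of the final two training cycles. Substitute the last training block's early window if rest or warm-up effects appear. Define adaptation as early minus late transfer time, using equal windows and subtracting the corresponding training difference. Define recovery as early minus late return time, and exclude the first three return cycles from drift corrections.

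Check split-half reliability before fitting, because noisy scores weaken associations. Report whole-block cost alongside, preferring it if the transfer curve is flat. These windows are provisional, being drawn from limited gaze evidence, and initial cost is not pure sequence knowledge.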